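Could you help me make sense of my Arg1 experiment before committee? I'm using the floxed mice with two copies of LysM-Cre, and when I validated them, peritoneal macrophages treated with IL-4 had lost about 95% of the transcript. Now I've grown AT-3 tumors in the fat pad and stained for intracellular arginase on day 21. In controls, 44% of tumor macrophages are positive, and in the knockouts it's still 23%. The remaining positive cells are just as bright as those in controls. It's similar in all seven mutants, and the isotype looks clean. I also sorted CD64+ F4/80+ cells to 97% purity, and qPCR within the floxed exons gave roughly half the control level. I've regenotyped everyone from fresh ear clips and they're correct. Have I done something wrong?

Nothing here suggests a mistake. It looks as though LysM-Cre deletes Arg1 in only about half of the relevant tumor macrophages, which is plausible in mammary tumors even with two Cre copies. Fewer positive cells with unchanged brightness is what you'd expect when some cells delete and others escape, and your qPCR independently agrees. With correct genotypes, 97% purity and seven consistent mice, a technical explanation is unlikely.

Your validation was sound, but it tested a different population, and LysM-Cre efficiency depends on location as well as cell type. Peritoneal macrophages express Lyz2 strongly and recombine very efficiently. Tumor macrophages largely come from recently recruited monocytes, where deletion is less complete, and they may switch on Arg1 before Cre has acted. It's also possible that undeleted cells have an advantage and accumulate by day 21.

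Efficiency varies between tumor models and floxed alleles, so check yours directly. The most useful next experiment is genomic qPCR for a floxed exon, normalized to an undeleted region, in arginase-positive and arginase-negative macrophages sorted from mutants. Use a DNA extraction suited to fixed cells. Retained exon in the positives confirms escape. Include blood monocytes and, if possible, tumors from around day 10. Similar deletion throughout suggests inefficient Cre, whereas deletion that falls over time suggests selection. If committee is too close, use any leftover sorted cells for bulk DNA, and check your flow files for whether the remaining positives look like recent, Ly6C-high arrivals.

You already have two Cre copies, so the next option for better deletion is Arg1 flox/null, which needs only one recombination event. Tie2-Cre gives more complete deletion, but also hits endothelium and other blood lineages. Check your controls too, because homozygous LysM-Cre mice lack lysozyme M, and the matched control is Cre/Cre with wild-type Arg1.

I'd show the peritoneal and tumor results side by side and say, "Arg1 transcript falls by 95% in peritoneal macrophages but about 50% in tumor macrophages, consistent with mosaic recombination." Any tumor phenotype then reflects partial loss, and a lack of one wouldn't rule out a role for Arg1.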